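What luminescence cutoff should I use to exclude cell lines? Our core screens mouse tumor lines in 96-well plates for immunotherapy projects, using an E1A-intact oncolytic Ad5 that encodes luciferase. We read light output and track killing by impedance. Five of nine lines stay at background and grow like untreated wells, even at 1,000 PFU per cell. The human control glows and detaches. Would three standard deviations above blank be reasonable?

No cutoff can establish failed entry, because both instruments miss infections that stall after early gene expression. Mouse cells without reporter signal or killing can still make E1A, increase MHC I and CD80, and respond as tumors.

Lyse replicate wells across your doses at 24 and 48 hours for an E1A Western, with immediately washed wells as the carryover baseline. Pass any line showing new E1A. Exclude only those negative at 1,000 PFU per cell with a working human control. Support comes from one line and backbone, so verify responses in your own models.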